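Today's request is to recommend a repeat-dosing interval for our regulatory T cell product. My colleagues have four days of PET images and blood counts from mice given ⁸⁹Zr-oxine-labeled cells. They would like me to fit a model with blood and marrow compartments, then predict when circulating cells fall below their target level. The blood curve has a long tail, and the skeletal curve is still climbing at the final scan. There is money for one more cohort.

A quick fit could invent a marrow reservoir and recommend doses too far apart. Zirconium from dead cells lingers in blood and collects in bone, potentially inflating blood exposure severalfold. Additional controls would reveal that without cleaning up my curves.

I will spend the cohort on mice given deferoxamine, 50 mg/kg into alternating leg muscles, starting 30 minutes ahead of the cells and continuing three times daily to the last scan, with a few untreated for comparison. This clears most escaped metal before bone captures it. Had we used ⁶⁸Ga, I would choose deferiprone. Live cells seem to hold their label, which I will check against buffer.

Before fitting, I will express donor-specific blood qPCR as 100 × cells per gram ÷ cells injected and compare it with radioactive percent injected dose per gram. I want an area-under-the-curve ratio near one, however good the correlation looks. Evidence for this approach is thin, particularly outside blood, so I will count marrow separately from bone and avoid treating leftover skeletal signal as living cells.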